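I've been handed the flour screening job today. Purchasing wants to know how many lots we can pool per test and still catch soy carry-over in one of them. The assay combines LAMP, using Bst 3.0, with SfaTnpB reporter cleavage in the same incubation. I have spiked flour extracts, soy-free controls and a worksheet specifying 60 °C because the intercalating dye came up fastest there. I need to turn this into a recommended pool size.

Pool size depends on sensitivity, so I must revisit that 60 °C. The dye rewards DNA yield, whereas the nuclease needs very little DNA, less than a gel shows, to cut plenty of reporter. Even its stand-alone heat limit is only a ceiling.

I'll scan the whole mix over 42–54 °C, two degrees apart, reading reporter against blanks. If primers or polymerase hinder cleavage, I'll thin them out before repeating with template dilutions. My guess of 46–48 °C has slim support, so the lowest consistently detected input with clean blanks will decide. Only then will I test mock pools.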